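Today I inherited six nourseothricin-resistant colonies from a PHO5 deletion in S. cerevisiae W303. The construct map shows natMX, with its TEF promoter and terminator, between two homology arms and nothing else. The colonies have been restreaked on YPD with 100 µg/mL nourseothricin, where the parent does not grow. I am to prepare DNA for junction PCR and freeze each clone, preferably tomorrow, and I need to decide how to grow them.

I will pick each clone into 5 mL of YPD with 100 µg/mL nourseothricin and shake it overnight at 30 °C, as usual.

The case in which I would avoid selective broth is S. cerevisiae with an integrated SAT1-flipper whose FLP is driven by the Candida albicans MAL2 promoter. Those cells grow poorly in liquid containing the drug, probably because leaky FLP expression keeps removing the resistance gene. They need propagating on YPD plates with 10 or 75 µg/mL instead.

My map shows only natMX. There is no recombinase in the insert and there are no recombination target sites around it, so the marker is stable. Growing patches would cost time and gain me nothing.

I will include a tube of the parent to confirm that the drug is working. Tomorrow I will bring part of each clone's culture to 15% glycerol, freeze it at −80 °C, and extract DNA from the remainder. Then I will test both junctions and check that the PHO5 coding region is gone.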